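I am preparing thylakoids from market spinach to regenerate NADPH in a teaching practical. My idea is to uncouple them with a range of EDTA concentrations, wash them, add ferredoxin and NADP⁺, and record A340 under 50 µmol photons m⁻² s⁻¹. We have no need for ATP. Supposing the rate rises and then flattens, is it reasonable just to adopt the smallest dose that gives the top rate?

Yes, choose the dose straight from your curve. The case where such a plateau undersells the membranes is Synechocystis, a cyanobacterium whose phycobilisome antennae are lost during isolation and EDTA stripping and have to be supplied again. Spinach has no phycobilisomes to lose. It collects light with chlorophyll proteins embedded in the membrane, so that add-back does not apply. Keep chlorophyll, illumination and washing the same across the series, include an untreated sample, and compare initial A340 slopes. Then prepare the class batch with the least EDTA that reaches the maximum.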